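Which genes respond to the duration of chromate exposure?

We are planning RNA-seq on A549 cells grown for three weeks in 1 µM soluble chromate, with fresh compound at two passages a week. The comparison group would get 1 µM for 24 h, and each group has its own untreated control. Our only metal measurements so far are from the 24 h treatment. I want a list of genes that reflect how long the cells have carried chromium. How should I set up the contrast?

Match intracellular chromium before you sequence, or your contrast may mix duration with internal dose. At the same medium concentration, passaged A549 cells can end up holding only about a third as much as cells exposed for a day. Redosing and reduced growth do not guarantee a build-up, and a model balancing constant uptake against division can overshoot roughly sixfold.

1. Grow a chronic pilot for two weeks and measure chromium each week to confirm a plateau. Standardise harvest density, medium volume and the interval after dosing. Divide the chromium amount by the product of cell count and mean cell volume to get the burden.

2. Plan for a chronic burden of roughly 60–100 times the medium concentration, against about 260 times at 24 h. Centre your standards on the digest equivalent of 90 µM in the cells, covering about 20–400 µM.

3. Remove untreated background from both burdens. Multiply your acute test dose by chronic burden / acute test burden. For your design, the result may be around 0.35 µM.

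4. Expose cells for 24 h to 0.1, 0.2, 0.35, 0.5 and 1 µM, harvesting at the chronic arm's density, and interpolate the dose to use. Proportional uptake is an assumption below 1 µM, and equal densities may reduce the difference between arms.

5. When you collect RNA, verify the match in sister cultures. Measure cells one day after a feed and immediately before the next as well, because genes may respond to peaks that the harvest misses. Assay spent medium to check for depletion.

Then compare each arm with its own control and test the difference between those two responses. Describe the resulting genes as differing at matched harvest burden.

The planning ratios are thinly supported, and the reason for the drop is unknown. Do not assume they transfer to another cell line or feeding schedule.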